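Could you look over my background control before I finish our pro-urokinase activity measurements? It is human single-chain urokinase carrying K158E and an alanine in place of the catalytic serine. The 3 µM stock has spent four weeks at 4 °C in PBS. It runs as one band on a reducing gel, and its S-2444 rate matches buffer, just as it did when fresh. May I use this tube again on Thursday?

Yes, use it as it is. Storage becomes a problem when cleaved urokinase can activate more precursor, which apparently happens even with K158E. Such stocks need 10 mM benzamidine, removed by size exclusion just before measurement. Your control lacks the catalytic serine, so it cannot cut its neighbors and would remain inactive even if cleaved. Its gel and unchanged rate also give no hint of a foreign protease. On Thursday, dilute it directly into assay buffer at the same concentration as your test protein and run it beside the usual blank.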